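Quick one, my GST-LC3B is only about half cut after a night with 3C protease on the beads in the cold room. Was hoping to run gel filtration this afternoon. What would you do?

I'd add a fresh dose of 3C and move the beads to room temperature for one to two hours, which should still leave time for the column. Use about 1:20 to 1:50 protease to fusion protein by mass, with 1 mM fresh DTT and enough buffer for the slurry to move freely on a rotator. Poor mixing and tired protease are common culprits, and LC3B generally tolerates a short spell at room temperature.

Before adding it, collect the supernatant and keep it on ice, since that already holds your first half. Equilibrate the column while you wait, then check beads and supernatant on a quick gel. Pool the supernatants with a bead wash or two, concentrate, spin and load onto a Superdex 75 or similar.

If the extra digestion barely helps, the site may be poorly accessible on the beads, or a GST-tagged protease may be immobilised on them. Run what you have today, then elute the rest with 10 to 20 mM glutathione at pH 8 and cleave it in solution overnight, dialysing out the glutathione so fresh beads can catch the GST.

If your 3C is His-tagged, remove it with a little nickel resin before the column, because at around 22 kDa it can overlap with LC3B. GST-tagged 3C should mostly stay on the beads.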